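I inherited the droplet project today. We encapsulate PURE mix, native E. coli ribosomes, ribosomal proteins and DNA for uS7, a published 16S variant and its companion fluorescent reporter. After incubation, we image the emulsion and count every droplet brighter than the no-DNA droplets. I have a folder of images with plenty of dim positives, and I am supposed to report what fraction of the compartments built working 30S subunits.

A quick count could score droplets as successful when they assembled nothing. Native ribosomes may translate the reporter, and a no-DNA threshold cannot reveal that. Subunits made from unmodified parts are sluggish, so real positives could be equally dim.

I can't borrow a leak value for this orthogonal Shine–Dalgarno (SD) sequence. Experience elsewhere is mixed, from nothing detectable to about a tenth of normal output. I'll therefore make droplets with native or engineered subunits separately, give each either our reporter or a normal one, and include blanks without 16S. Leak is our reporter's output over the normal reporter's, both with native subunits. Discrimination is engineered over native output on our reporter.

If ours is silent, I'll keep it. Otherwise, I can complement both the standard strong SD and the native anti-SD, preserving antiparallel pairing and start-codon spacing, and supply bS1. That may reach background, near 2%, which I must verify in droplets. Only native ribosomes need to be selective, so new subunits reading the normal-SD uS7 message is acceptable.

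Finally, I'll set the threshold using complete droplets lacking only the 16S template.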